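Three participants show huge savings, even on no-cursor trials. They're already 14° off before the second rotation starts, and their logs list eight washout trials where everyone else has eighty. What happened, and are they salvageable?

Almost certainly those three got a truncated washout, so they began the second rotation still adapted. Eight trials won't clear adaptation, and the leftover would inflate both cursor and no-cursor performance. Their first exposure should be usable, but their savings aren't comparable with everyone else's.

There are three possible explanations for the short logs, likeliest first:

1. They ran with the wrong settings, such as 8 typed for 80 or a leftover testing file. Compare their saved parameters with a normal participant's, and restore the correct version.
2. The block was ended early by a keypress or restart. Look for a shared experimenter, session notes or split files, and disable any skip key. Exactly eight in all three makes this less likely.
3. They did all eighty and only eight were saved. A gap of several minutes in the timestamps would reveal this, though it wouldn't explain the 14°.

The quickest check is to plot hand angle against clock time from late first exposure into the second. I'd expect a partial decay over eight trials, running straight into relearning, with the 14° in the previously adapted direction. Confirm that their original baseline was near zero, too.

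I'd exclude them from the savings analysis as a protocol deviation, keep their baseline and first exposure, and replace them in the same counterbalancing slots. Don't rerun the same people, since they're no longer naive. Report the exclusion and show the result with and without them.

Subtracting 14° won't rescue the comparison, because starting closer to the solution also changes the errors they learn from. If you can't recruit replacements, you could fit a state-space model to their actual trial sequence and ask whether relearning beats what carryover predicts, but treat that as exploratory.

Before the next session, check the trial counts for every participant, and have the script refuse to start if the block lengths don't match the protocol.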